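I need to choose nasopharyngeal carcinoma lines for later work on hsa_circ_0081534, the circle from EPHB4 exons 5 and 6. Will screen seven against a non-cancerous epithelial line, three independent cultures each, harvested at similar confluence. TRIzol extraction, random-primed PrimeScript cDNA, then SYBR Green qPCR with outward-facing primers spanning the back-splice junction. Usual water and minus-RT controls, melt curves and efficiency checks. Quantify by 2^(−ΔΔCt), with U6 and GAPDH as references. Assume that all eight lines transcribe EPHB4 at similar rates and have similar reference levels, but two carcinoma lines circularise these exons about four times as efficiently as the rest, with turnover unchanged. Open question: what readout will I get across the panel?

Let's draw exon 6 joined back to exon 5 and ask what makes SYBR Green light up. It reports any double-stranded product, so our specificity comes from the outward-facing primers. On ordinary linear EPHB4 cDNA they point away from each other, while on the circle they amplify the junction.

If there were no circle, we would expect no signal or a very late one. Template switching during reverse transcription could mimic the junction and escape the minus-RT control, but it is usually rare and should be similar across lines with similar EPHB4 transcription. It would have to rival the baseline circle signal to compress fourfold to 2.5-fold, which is unlikely with a clean, comfortably detected product. Sequencing the amplicon and checking RNase R resistance would confirm its identity in the lines we choose.

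Reverse transcriptase can also travel around a small circle repeatedly, producing several junction copies per molecule. That could inflate an absolute count, but we have the same circle and enzyme in every sample, so the factor cancels in our ratios.

With equal transcription and turnover, fourfold more efficient circularisation gives about fourfold more circle at steady state. We should see the two efficient lines cross threshold roughly two cycles earlier after normalisation, giving a ΔΔCt near −2 and relative expression near 4. The other five carcinoma lines should sit near 1, alongside the non-cancerous calibrator, with either U6 or GAPDH. Those two high lines are our natural choices for knockdown work.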